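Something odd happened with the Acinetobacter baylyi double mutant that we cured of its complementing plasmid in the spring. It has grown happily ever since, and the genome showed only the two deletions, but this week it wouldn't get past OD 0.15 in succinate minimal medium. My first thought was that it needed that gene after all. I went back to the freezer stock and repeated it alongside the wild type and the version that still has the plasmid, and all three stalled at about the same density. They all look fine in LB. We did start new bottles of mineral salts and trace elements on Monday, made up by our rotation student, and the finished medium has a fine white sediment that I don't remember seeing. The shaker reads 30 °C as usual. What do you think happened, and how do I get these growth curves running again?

The new medium is almost certainly at fault. Wild type and the complemented strain stall too, so nothing here suggests that your mutant needs the gene back.

My best bet is that the sediment is magnesium or calcium phosphate, which can take iron and other trace metals down with it. These are the likely mistakes:

- The metals were autoclaved with the phosphate or mixed as concentrates. Sterilize magnesium, calcium and trace elements separately, and add them last to cool, diluted salts.
- The pH is too high, perhaps from the wrong phosphate salt or overneutralized succinate. Check that the finished medium matches your recipe, usually near pH 7. Growth on succinate pushes it higher still.
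- A stock has a missing or misweighed ingredient. Omitting the chelator or acid from the trace elements lets metals precipitate, while too little ammonium would also give a low, shared plateau. Remake the affected stock.

Measure the pH today and go through the recipe and actual reagent jars with the student, checking hydrates and dilution factors. Then grow wild type overnight in four tubes containing old salts with old trace elements, new with new, and the two mixed combinations. Use the same succinate throughout and a washed inoculum. If the old bottles are gone, borrow working stocks or make your own. The failures should follow the bad bottle. If all four fail, replace the succinate and try another water source and freshly rinsed glassware.

To save time, remake both stocks while that test runs. Don't filter out the sediment and use what remains, since you would be removing nutrients too.

Once wild type reaches its usual density in clear medium, restart all three strains from fresh precultures in that batch, inoculating at about OD 0.02 to 0.05. Exclude this week's curves, and warn anyone else who has used Monday's bottles.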